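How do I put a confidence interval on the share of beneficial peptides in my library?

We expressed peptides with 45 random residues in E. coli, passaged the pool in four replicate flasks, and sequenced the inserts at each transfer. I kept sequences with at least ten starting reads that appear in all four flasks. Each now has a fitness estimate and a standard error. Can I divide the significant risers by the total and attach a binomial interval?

Best answer: First check that your sequences are independent draws. Mutation and uneven library construction can create near-identical relatives, which pass your read filter and turn up in every flask. One family can be a fifth of the table, although evidence on how often is thin, so count yours. A big rising family inflates your rate, a falling one deflates it, and both make the interval too narrow.

Count mismatched residues between every pair, including the constant flanks, or use edit distance if lengths vary. Unrelated inserts should differ at about 42 of your 45 positions. Run single-linkage clustering at several cutoffs and pick one where membership stays unchanged. Tabulate the family sizes.

From each family, take the member with the smallest standard error, whatever its fitness. Divide the significantly rising representatives by the number of families, and use those two counts for your interval. Report the sequence total too. If every family has one member, your original calculation stands.

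The rate covers only detectable families, and rising means only beating the pool average, which harmless peptides can do.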